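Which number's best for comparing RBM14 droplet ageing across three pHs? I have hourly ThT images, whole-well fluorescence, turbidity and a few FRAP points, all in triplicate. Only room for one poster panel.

I'd use the half-time of the ThT rise in your whole-well fluorescence. It compares across pHs better than raw brightness, since pH can change dye binding. Droplets can glow when fresh and look just as bright and round while the sample forms amyloid, so images can miss the change. RBM14 droplets may brighten, but check them against the whole-well curves before using them for timing. Turbidity mostly reflects droplet number, size and settling.

Subtract a dye blank for each pH, leaving out saturated readings, and find when each well gets halfway from its starting value to its plateau. Treat wells as your replicates, giving n = 3.

For the panel, plot half-time against pH, showing all three points and their mean. If there's room, add a small image above each pH to show morphology, taken at the same age and with identical display settings. Put early and late FRAP recovery in the caption if it covers all three pHs, since ThT alone doesn't show that droplets have solidified. Confirm fibrils by electron microscopy before calling it amyloid.

If any curves haven't plateaued, their half-times won't be reliable. Use the time to reach a fixed threshold, such as twice the starting whole-well signal, for all three pHs instead, and mark wells that never get there as "not reached".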